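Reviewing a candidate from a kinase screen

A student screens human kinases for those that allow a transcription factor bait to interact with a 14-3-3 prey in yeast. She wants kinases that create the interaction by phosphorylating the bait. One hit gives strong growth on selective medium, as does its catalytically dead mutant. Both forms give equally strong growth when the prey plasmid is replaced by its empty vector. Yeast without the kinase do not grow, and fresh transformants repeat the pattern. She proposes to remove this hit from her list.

She should remove it. Growth with a dead mutant is a poor reason for rejection when the signal needs both partners, because a kinase may hold bait and prey together and so conceal a contribution from phosphorylation. Such a hit stays undetermined until its active and dead forms have been compared in mammalian phosphorylation and binding assays.

Here, however, the yeast grow just as well without prey, so a bridge between the partners cannot explain the signal. Record the hit as prey-independent reporter activation, drop it, and move to the next candidate.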